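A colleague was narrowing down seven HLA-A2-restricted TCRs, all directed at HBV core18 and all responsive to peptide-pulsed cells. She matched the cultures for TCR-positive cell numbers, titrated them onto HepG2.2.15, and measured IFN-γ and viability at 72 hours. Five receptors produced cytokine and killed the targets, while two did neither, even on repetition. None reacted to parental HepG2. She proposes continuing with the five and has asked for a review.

Her decision is sound. Silence on one antigen-positive line is misleading when that line may present too little of the epitope, a concern that arises when no TCR of that specificity responds. Targets with more antigen and a different cell background are then needed. Here, five receptors against the very same epitope recognized HepG2.2.15 and spared the parental cells, so the line demonstrably presents core18. The other two failed a fair test. She should drop them without building further screening targets, rank the five, and confirm her favorites on infected liver cells.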